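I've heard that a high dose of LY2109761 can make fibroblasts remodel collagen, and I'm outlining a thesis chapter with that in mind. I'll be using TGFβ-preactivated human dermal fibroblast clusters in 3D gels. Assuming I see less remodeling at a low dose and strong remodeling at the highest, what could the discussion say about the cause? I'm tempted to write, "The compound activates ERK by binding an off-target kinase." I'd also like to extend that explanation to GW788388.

You can name MEK–ERK as the route, but the off-target claim goes too far. High-dose LY2109761 raises ERK phosphorylation in 2D culture, and inhibiting MEK blocks the remodeling it induces in 3D. Neither fact identifies what the drug binds to set this off. It might hit an unrelated target, or it might act through its known receptor targets independently of SMAD.

Build the chapter in this order, which serves for either explanation.

1. Establish the dose response on remodeling itself. Dilute threefold from 20 µM to below 1 µM, add the drug 90 minutes before TGFβ, and read at 72 hours. Plot every dose separately, expecting suppression near 2 µM and its loss above approximately 10 µM.

2. Include the drug without TGFβ, above all at 20 µM, with DMSO matched at 0.2% or less. Remodeling above vehicle in those wells is what lets you write "induces."

3. Document SMAD blockade and viability. Expect both 2 and 20 µM to pass, which is why those checks alone cannot validate a dose. If no dose suppresses remodeling, recheck the blockade and widen the series.

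4. To show the pathway in your own gels, compare the high dose with and without a MEK inhibitor. Describe any ERK blot from monolayers as a 2D result.

5. Handle GW788388 separately. It also loses suppression above 10 µM in this system, but test it alone and with MEK inhibition before claiming that it stimulates remodeling or shares the route.

If your results agree, write: "At 20 µM, LY2109761 induces remodeling through MEK–ERK despite SMAD blockade. This may reflect an unrelated target or SMAD-independent action through its known receptor targets." Base the chapter's conclusions about receptor dependence on 2 µM, compared with vehicle.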